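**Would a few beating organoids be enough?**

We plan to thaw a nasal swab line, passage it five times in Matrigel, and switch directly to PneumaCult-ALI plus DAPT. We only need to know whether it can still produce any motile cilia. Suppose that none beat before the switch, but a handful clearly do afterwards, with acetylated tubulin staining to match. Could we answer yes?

**Best answer**

Leftover cilia from the swab aren't a credible explanation after five passages and a motionless baseline.

The direct switch does borrow a method from tissue with a different shape, which can depress yield. Lung organoids are hollow, while nasal ones can stay solid and ciliate poorly, probably for lack of space. Four days in growth-factor-free Advanced DMEM/F-12 beforehand can help. Labs disagree, so anyone measuring efficiency should compare both routes.

To mislead you, though, that effect would have to create a positive, and it can only cost you beating organoids. Your question is whether any can form, so yes. Keep the direct switch, record the beating at about 400×, confirm it with your stain, and report that the line can still make motile cilia.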